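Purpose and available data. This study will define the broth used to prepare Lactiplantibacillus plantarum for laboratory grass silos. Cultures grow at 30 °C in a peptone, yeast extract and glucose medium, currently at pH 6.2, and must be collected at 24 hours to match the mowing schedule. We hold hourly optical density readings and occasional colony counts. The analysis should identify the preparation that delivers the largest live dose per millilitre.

A quick ranking by growth rate or final density could select a broth full of dead cells. This organism produces acid and then sits in it until collection, and optical density does not distinguish survivors. We will therefore select the starting pH by viable count at 24 hours.

Candidates will extend far above the usual growth optimum, because extra base may offset the acid. Haemophilus influenzae illustrates the possible gain. It grows well in supplemented brain-heart infusion initially at pH 9.0, where its 18-hour live yield is around fourfold that at 7.5. Evidence for that effect is narrow, and the best value for our organism must be found directly.

1. We will autoclave the medium at nine-tenths of its final volume and cool it before adding base, to protect the glucose.
2. Portions will be set to pH 6.2, 7.5, 8.5 and 9.0, using 1 M NaOH as needed, then made up to volume and filtered at 0.22 µm. We will verify each pH just before use.
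3. Every portion will receive the same inoculum from one preculture, with identical vessels, temperature and atmosphere.
4. At 24 hours, we will measure final pH and spread serial dilutions on MRS agar. Multiplying colonies by the dilution factor and dividing by millilitres plated gives CFU/ml.
5. The whole comparison will run on three separate days, and the highest mean count will determine the recipe. Daily values will be reported to show whether the ranking holds.
6. We will check that cells from the selected broth still acidify grass normally.

The selection will be described as the best value tested. Any change of strain, medium or collection time will require a retest, particularly a supplement that lets the cells generate alkali, since they may then raise the pH to lethal levels themselves.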